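A rule written for typical cases makes its mistakes among the unusual ones, and if it runs first, nobody sees them.

Geneticists tracing a heat-sensitive cell line often keep only amino acid substitutions in essential genes, expecting a vital protein that fails when warm. But heat can also make a dispensable protein necessary. The cause may then be complete loss of a gene, which the filter has already thrown away.

Immunologists usually recognise Thetis cells in mouse lymph nodes by the transcription factor RORγt. One subset makes so little that, in young mice, about half its members go uncounted. In both fields, studying the survivors harder cannot bring back the rejects.

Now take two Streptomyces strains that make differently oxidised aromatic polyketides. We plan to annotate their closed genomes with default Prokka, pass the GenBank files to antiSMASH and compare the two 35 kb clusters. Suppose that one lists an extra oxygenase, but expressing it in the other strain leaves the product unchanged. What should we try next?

Before changing promoters, remember that a gene list is also a list of survivors. Real entries that break a rule vanish along with the false ones. Where the geneticist has a variant filter and the immunologist a gate, we have an assumption that protein genes stay clear of RNA genes. An oxygenase that violates it would be our uncounted cell. We would overstate the difference between the clusters, and might have supplied a gene that the strain already owned.

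By default, Prokka discards coding sequences that overlap predicted RNAs, even a doubtful tRNA on the opposite strand. antiSMASH inherits the omission, since it calls genes only on records that have none. So give it both unannotated FASTA assemblies with `--genefinding-tool prodigal`, and rebuild the comparison from protein similarity and gene order. If the oxygenase still seems absent, search with tblastn and inspect the interval between its expected neighbours.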